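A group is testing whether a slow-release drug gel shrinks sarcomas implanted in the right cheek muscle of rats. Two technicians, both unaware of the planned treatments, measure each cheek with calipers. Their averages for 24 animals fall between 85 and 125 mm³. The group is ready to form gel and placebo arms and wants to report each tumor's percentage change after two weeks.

**1. The usual approach is to match arms on these averages, which may mostly reflect normal tissue. Why do two blinded readers not solve this?**

Both close their calipers around the same muscle. In mouse cheeks, about 100 mm³ can mean almost no tumor. Averaging preserves that bias, so matched arms may hide unequal burdens, and percentage changes are compressed.

**2. How should the group obtain starting volumes?**

They should take CT scans before allocation, automatically register each head to its reflection, and total the extra tissue on the implanted side. The other cheek must be healthy. They can then randomize detectable tumors within blocks of imaged size, calculating change only between scans whose baselines comfortably exceed rescan error. Lacking a scanner, they should randomize on a preset day and compare later volumes without percentages.

**3. Does the mouse figure apply to rats?**

That is unknown, and even the mouse evidence is limited. The group should measure tumor-free rat cheeks blind with both methods to find each detection floor. Subtracting 100 mm³ is not a valid correction.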